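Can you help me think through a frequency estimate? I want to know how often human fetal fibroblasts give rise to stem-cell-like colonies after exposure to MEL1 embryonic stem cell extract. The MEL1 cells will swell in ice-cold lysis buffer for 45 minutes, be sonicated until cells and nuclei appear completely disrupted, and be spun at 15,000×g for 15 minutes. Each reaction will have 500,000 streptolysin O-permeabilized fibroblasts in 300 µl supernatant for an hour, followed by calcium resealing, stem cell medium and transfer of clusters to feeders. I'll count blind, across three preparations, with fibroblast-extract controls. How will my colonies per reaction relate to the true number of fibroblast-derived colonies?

If your estimate proved wrong despite clean controls, I would first suspect live MEL1 cells carried over in the extract. They would form convincing colonies, and neither fibroblast extract nor blind counting would expose them. Even a few could matter when true events are rare. However, each would have to survive prolonged swelling and sonication sufficient to break nuclei, escape a spin far harder than needed to pellet cells, and then grow despite the poor survival of isolated human embryonic stem cells. That is very unlikely if you leave the pellet undisturbed. Plating extract alone on feeders would check it cheaply.

The other unseen step is transfer, since one cluster could break into several colonies or several founders could merge. This would need to happen often to shift the estimate much, and moving clusters intact into separate wells limits splitting.

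I would expect your count to approximate the true number of fibroblast-derived colonies, with no meaningful MEL1 contribution. Divide by 500,000 for the frequency per input cell, remembering that permeabilization and transfer losses make this lower than the frequency per surviving cell. Genotyping representative colonies would confirm their origin, while stem-cell-like appearance alone would not establish pluripotency.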